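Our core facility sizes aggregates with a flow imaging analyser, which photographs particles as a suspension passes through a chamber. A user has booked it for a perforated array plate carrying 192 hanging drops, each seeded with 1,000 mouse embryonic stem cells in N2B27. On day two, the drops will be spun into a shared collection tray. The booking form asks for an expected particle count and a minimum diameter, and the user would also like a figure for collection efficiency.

The customary calculation divides the detected particles by 192 to obtain efficiency, but its denominator assumes that each drop made one aggregate. That is sound with serum and LIF, as it is for N2B27 in round-bottomed wells. Suspended drops of N2B27 typically make several of varying size, so a poor collection can appear perfect.

Begin with formation. If drops average k aggregates, the plate holds 192k. Only slight, qualitative evidence exists on this point, so have the user photograph about ten intact drops shortly before spinning, then divide the aggregates seen by the drops examined.

Next consider size. Sharing 1,000 cells among k aggregates gives a mean starting number no greater than 1,000/k. At equal packing and growth, equal spheres satisfy k × d³ = D³, where D is the diameter that one combined aggregate would have. Hence d = D × k^(-1/3). A hypothetical k of five gives about 0.58D, and unequal sharing puts some aggregates lower still. A threshold chosen near D would therefore exclude much of the sample. Place it below the smallest real aggregate in the photographs, and use them to select the objective and the number of frames needed.

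Now follow the sample through the instrument. If a fraction r is collected as separate aggregates and a fraction g of those is imaged and accepted, the count is N = 192 × k × r × g. Enter this as the expected count, using anticipated values for r and g. Afterwards, N/(192k) estimates combined collection and detection efficiency. The customary N/192 is k times too high.

Finally, compare the observed count with the forecast. A large deficit calls for checking transfer losses, fusion in the tray and the threshold, even when the display reads close to 192. Give the user the per-drop counts and the entire size histogram, since trimming its lower end exaggerates both size and uniformity.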